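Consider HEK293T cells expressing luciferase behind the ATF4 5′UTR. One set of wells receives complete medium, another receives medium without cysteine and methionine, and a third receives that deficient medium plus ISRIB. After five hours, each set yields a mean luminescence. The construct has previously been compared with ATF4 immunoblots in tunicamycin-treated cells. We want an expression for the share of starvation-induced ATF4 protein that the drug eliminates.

Call the three signals U, S and I, respectively. Starvation adds S − U and the drug removes S − I, giving the fraction (S − I)/(S − U).

Light, however, reflects luciferase production, whereas ATF4 abundance also reflects its own transcription and decay. The two fractions therefore need not match, even if they do under tunicamycin. Under starvation, the reporter's S − U is small, and its fraction can reach one while ATF4 is only partly reduced.

Hence, measure U, S and I again by simultaneous immunoblot, check that each denominator clearly exceeds noise, and use the blot's fraction for protein.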